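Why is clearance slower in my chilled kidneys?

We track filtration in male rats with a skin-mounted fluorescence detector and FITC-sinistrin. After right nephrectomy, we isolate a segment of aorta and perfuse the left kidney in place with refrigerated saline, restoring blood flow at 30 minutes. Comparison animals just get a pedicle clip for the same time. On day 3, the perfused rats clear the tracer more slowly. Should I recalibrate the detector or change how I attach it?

Best answer: Your detector may be right. A 30-minute warm clip is a mild insult that is already easing by day 3, whereas washing the kidney with cold saline can deepen the injury and prolong it through day 5. One plausible reason is that unbuffered sodium chloride replaces buffered blood just as the sodium pumps fail, which encourages cell swelling.

Switch to a preservation solution such as histidine-tryptophan-ketoglutarate (HTK) at 4 °C. It does less damage than saline and works better at 4 than at 15 °C. Adjusting the saline between those temperatures is unlikely to help.

Reports differ among labs, and the support comes from small groups of male rats, so confirm this with your own preparation. Run saline and HTK through identical aortic surgery, alongside shams, clip-only rats and rats whose vessels are opened and repaired without perfusion. Match all ischemia times. Measure creatinine and urea before surgery and on days 1, 3 and 5, and score necrosis on days 3–5. If these agree with the tracer, and HTK rats do better than saline rats, the fluid is your likely problem.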